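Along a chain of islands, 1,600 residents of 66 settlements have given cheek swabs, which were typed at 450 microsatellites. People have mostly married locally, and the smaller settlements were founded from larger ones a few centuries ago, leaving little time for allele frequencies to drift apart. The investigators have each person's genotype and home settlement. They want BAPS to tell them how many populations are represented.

Trusting repeatable runs under a modest maximum K can undercount populations, because that maximum also coarsens the starting partition. Brief drift leaves small groups barely distinct, so once merged initially, they may stay merged.

Local marriage, however, makes settlements approximate pieces of populations, and clustering 66 pieces is easier. Every settlement partition also partitions people, so with identical data and model, the optimal log marginal likelihoods satisfy logML(individuals) ≥ logML(settlements).

Any shortfall therefore reveals search failure. Cluster settlements first, then raise the individual maximum into the hundreds, or start from their partition, until scores satisfy the inequality and stop climbing.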